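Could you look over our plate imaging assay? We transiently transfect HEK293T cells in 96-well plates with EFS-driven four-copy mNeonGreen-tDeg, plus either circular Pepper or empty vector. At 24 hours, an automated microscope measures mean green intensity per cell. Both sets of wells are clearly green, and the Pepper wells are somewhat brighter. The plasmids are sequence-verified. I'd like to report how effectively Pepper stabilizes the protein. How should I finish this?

Reporting that ratio now would blame Pepper for a limit probably set by your promoter. Unbound reporter stays dark only while degradation keeps pace with synthesis. EFS can overshoot that range in these cells, leaving about twofold contrast on any instrument. Shortening the exposure dims both groups together.

First, move the reporter to UbC, with miniCMV for comparison. Expect nearly dark controls from both and activation on the order of tenfold from UbC, although imaging may give different ratios from cytometry.

Next, plate each construct with and without Pepper, keeping Pepper expression, timing and exposure comparable. Outline cells using an independent marker so that dark cells are counted. Remove camera background, divide mean intensity with Pepper by mean intensity without it, and state whether you also subtracted autofluorescence. Keep the best ratio that combines a dark control with measurable signal.

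Overloaded degradation is an inferred explanation, so check whether reporter mRNA falls along with background using qRT-PCR. If you must keep EFS, less reporter DNA may help, but test that first.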